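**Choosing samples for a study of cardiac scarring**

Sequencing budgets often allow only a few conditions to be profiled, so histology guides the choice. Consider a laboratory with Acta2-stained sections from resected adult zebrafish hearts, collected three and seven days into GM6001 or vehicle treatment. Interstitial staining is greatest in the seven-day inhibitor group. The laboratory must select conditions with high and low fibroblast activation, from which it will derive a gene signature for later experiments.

The signature will be only as valid as the grouping, and Acta2 cannot supply that grouping. Weakly stained regenerating hearts contain activated fibroblasts, which induce postnb and fn1a/b without detectable acta2 induction. In inhibitor-treated hearts, the surplus Acta2+ cells lack col1a2 reporter expression and do not warrant the term "myofibroblast-like".

Instead, identify fibroblasts with a col1a2 or tcf21 reporter, excluding endothelium with fli1a. Rank conditions by fibroblast number and fibroblast postnb and fn1a/b expression, using uninjured hearts as the baseline. Because the absent overlap rests on a single reporter, verify it with another marker.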